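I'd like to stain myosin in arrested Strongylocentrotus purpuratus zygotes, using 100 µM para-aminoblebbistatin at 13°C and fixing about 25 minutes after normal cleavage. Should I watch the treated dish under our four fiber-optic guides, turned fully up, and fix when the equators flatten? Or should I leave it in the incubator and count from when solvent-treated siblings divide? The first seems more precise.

Your options differ in whether the specimens you inspect are also those you preserve. Inspection puts energy into a sample, and where a small molecule is holding a process back, that energy may loosen its hold. Fixation then preserves whatever the inspection started.

Your zygotes will be waiting with myosin, actin, septin and anillin already clustered at the equator, which is probably why they can constrict so quickly when freed. You might take the beginning of a real furrow for your flattening cue, and describe a contracting ring as a structure that forms without motor activity.

Go by the siblings. Though the drug is described as photostable, lamps like yours can undo the arrest in 5–7 minutes with no change of medium, seemingly by inactivating it. Start treatment about an hour before cleavage, keep the incubator dark, and watch only the solvent dish. If you want to confirm flattening, take out 200–300 µL, glance at it in dim transmitted light, and throw it away. At 25 minutes after the siblings divide, fix the unexposed culture with the room lights low. You should find broad bands of myosin clusters.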